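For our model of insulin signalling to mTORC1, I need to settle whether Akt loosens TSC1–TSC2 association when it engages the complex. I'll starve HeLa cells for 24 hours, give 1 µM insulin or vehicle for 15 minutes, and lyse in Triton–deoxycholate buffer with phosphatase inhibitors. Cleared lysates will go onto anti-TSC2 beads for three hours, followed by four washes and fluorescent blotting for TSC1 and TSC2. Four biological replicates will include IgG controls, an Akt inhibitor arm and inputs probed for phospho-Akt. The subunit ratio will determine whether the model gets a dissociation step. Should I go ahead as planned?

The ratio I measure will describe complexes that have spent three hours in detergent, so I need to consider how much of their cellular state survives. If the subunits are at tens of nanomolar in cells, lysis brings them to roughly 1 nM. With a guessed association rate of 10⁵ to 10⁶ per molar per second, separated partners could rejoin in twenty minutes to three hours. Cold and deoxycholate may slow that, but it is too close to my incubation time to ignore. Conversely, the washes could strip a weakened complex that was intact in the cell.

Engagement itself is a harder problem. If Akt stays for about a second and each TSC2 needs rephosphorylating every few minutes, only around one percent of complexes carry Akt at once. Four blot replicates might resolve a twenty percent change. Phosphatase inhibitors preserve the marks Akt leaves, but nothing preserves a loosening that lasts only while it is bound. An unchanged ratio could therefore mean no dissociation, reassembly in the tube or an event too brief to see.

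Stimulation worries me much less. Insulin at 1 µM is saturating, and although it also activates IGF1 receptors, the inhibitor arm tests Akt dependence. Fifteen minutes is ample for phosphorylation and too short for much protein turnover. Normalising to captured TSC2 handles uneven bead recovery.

That leaves the choice of bait. Can I collect just the engaged complexes, so that the rest no longer dilute them? My one percent is a guess, but at that occupancy even complete loss of TSC1 would be far below what a TSC2 pulldown resolves, with or without crosslinking. On Akt beads, the TSC2 recovered above background should belong to the pool I care about, and the same change would be large.

I'll therefore immunoprecipitate with an antibody against total Akt, so that both starved and stimulated cells are represented, and blot for Akt, TSC2 and TSC1 in every arm. The contact may be too brief to survive washing, so I'll first check in a scaled-up pilot that TSC2 comes down clearly above IgG.

If insulin lowers TSC1/TSC2 while TSC2/Akt holds, and the inhibitor prevents this, the model gets a provisional dissociation step for Akt-bound complexes only. If both subunits fall together, Akt is simply binding less complex. Rearrangement in the tube remains possible, so no change would leave the step unresolved.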